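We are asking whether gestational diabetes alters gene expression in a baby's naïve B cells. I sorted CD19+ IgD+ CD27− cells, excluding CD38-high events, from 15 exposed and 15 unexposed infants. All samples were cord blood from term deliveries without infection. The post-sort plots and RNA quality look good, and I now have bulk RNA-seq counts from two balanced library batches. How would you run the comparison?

Fit your usual differential expression model, with one sample per infant and terms for batch, sex and maternal diabetes. Filter weakly expressed genes, inspect the samples for outliers, and report fold changes with false discovery rate control. Include delivery mode if it differs between groups.

In adults, I would first count receptor mutations, because memory cells can sit in the IgD+ CD27− gate in proportions that shift with disease, unseen on reanalysis. How often is disputed, as CITE-seq gates look considerably dirtier than fluorescence sorts. However, that problem requires an accumulated memory pool. You used cord blood from uninfected newborns, which has very few memory B cells, so your gate can be read in the ordinary way.

Keep the sort as it is. Further selection on CD20, CD21 and CD24 is supported only computationally and would waste scarce cells. If you follow these children as they grow, check their sorted fractions then for essentially unmutated IgM/IgD receptors. The present comparison can go ahead.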